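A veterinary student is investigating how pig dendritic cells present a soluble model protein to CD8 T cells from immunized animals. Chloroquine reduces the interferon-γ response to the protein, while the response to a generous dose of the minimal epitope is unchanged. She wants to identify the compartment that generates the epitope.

**1. Has she demonstrated endosomal processing?**

No. Chloroquine may lower surface MHC-I, which excess peptide can mask. The evidence is limited and comes from human cells, so she must check hers.

**2. How should she check?**

She should stain the restricting swine MHC-I molecule under assay conditions and calculate each animal's background-subtracted drug-to-vehicle ratio. A decrease leaves the mechanism unresolved.

**3. How can she then locate processing?**

She should use proteasome and cathepsin inhibitors that preserve MHC-I and viability, both with and without simultaneous LPS, because TLR4 activation can make presentation proteasome-dependent.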